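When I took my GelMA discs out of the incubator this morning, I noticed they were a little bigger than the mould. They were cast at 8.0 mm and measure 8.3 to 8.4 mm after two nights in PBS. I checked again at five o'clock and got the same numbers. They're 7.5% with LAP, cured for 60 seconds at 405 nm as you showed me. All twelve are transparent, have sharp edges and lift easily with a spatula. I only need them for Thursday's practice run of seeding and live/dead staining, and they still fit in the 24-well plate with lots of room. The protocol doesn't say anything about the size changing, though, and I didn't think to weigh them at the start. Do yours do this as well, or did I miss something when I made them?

That's normal for GelMA, and you haven't missed anything. The discs take up a little PBS after curing, and a 4 to 5% increase in diameter is unremarkable at 7.5%. A stable size, sharp edges and easy handling after two nights in the incubator all point to a good cure. You don't need starting weights for a staining practice, either.

Keep them sterile and covered in PBS, then swap to culture medium the night before Thursday's run. When seeding, put a drop of about 20 to 30 µL on each disc and allow an hour or two for attachment before topping up, so that the cells don't wash off onto the plastic.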